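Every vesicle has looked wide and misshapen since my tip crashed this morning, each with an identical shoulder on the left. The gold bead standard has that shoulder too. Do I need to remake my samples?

No, your samples are almost certainly fine. The crash has left you with a chipped or double tip. An identical shoulder on every object, including the gold beads, is the shape of the tip being printed onto the image.

Fit a new probe, realign the laser and redo the tuning and any calibration. Scan the gold standard first, and if the beads look round with no shoulder, go back to your vesicles. Choose an area well away from the crash site, where there may be debris. Keep wet samples covered with buffer during the swap, since you would only need a new deposit if one dried out or was badly scraped.

If you have no spare, rinsing the probe gently in water and then ethanol may remove stuck material, but it won't repair a chip. Should the shoulder survive a probe change, check that the chip is seated properly and compare trace with retrace. A feature that switches sides points to feedback, so slow the scan and adjust the gains.

Discard widths, volumes and shapes measured since the crash, along with any stiffness data. Heights are less affected, but I would remeasure those too. When you engage again, use a gentle setpoint and start with a small scan to protect the new tip.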